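What has a cell proved by keeping out a death stain? After certain drug treatments, Leishmania parasites exclude the dye and stay fluorescent, yet their cultures mostly fail to regrow. Dividing takes far more than a sealed membrane, and a test of the easier task flatters the cell.

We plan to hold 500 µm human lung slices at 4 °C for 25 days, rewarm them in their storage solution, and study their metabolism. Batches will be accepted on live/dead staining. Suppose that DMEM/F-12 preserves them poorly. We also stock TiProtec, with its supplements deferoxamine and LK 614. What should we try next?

Acceptance rests on membranes, which can outlast the machinery inside. Metabolism is to these slices what regrowth is to the parasites, so staining could approve a replacement that leaves them barely active.

Supplemented TiProtec does just that. For unproven reasons, its two iron chelators leave activity unchanged at day 14, but about twofold lower at day 21 and fivefold lower at day 28, while staining looks alike.

1. Try TiProtec with both chelators omitted.
2. Rest slices overnight and measure each donor's Alamar Blue baseline.
3. Store 4 mm punches in 500 µL with 1% penicillin/streptomycin, including a few with chelators as a pilot comparison.
4. On day 25, rewarm in that solution for three hours at 37 °C.
5. Assay triplicates for two hours, and judge by the percentage of blank-corrected baseline retained.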